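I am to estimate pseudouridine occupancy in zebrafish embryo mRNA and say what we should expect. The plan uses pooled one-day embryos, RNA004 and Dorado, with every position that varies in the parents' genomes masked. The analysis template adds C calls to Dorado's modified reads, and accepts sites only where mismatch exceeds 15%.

Polymorphism is the obvious worry in zebrafish, but masking the parental variants deals with that.

What bothers me is that the template treats a reading error as the thing being measured. Better equipment makes fewer errors, so the real signal can drain out of that measure while unrelated errors remain.

The C miscall belongs to RNA002, and on RNA004 it can be almost absent at complete modification. I suspect we would lose real embryo sites, while inflating any survivors where mismapped paralogues supply Cs. Labs disagree about how much miscalling persists, so I'll check with modified and unmodified oligos in zebrafish contexts.

I'll remove both the 15% rule and the added Cs. My score will be Dorado's modified fraction among at least 20 valid reads, less the false-positive rate for that 9-mer in unmodified transcripts run with identical settings. I'll keep sites scoring 20% or more, and give high confidence only to those that an independent method supports in matching embryos.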